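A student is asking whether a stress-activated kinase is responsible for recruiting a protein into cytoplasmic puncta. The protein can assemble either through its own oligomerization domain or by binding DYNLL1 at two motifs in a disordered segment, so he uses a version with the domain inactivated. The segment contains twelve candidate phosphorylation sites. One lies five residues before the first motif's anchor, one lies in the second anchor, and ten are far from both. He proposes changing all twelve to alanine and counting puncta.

DYNLL1 holds a strand of roughly eight residues, extending mainly upstream of its three-residue anchor, so an alanine mutant's behaviour can reflect a damaged contact as well as a missing phosphate.

**Question 1. Why would a loss of puncta be ambiguous?**

Two substitutions fall within bound strands. The upstream one can weaken binding despite sparing the anchor, and its effect can add to that of the change in the second motif. Without oligomerization as a backup, partial loss of binding may remove nearly all puncta. Neither residual binding nor normal puncta with the domain intact would show that these changes are harmless.

**Question 2. Which constructs should he build?**

He should first mark each footprint. Lacking a structure, he should include the anchor, at least five residues before its first position and a small downstream margin, with borderline positions counted in. The main construct changes only the ten outside sites. Conservative replacements and changes to neighbouring kinase-recognition residues cannot be assumed safe within a footprint.

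Three further constructs change the upstream site alone, the second-anchor site alone, and both. The second-anchor construct must keep the first motif's flank intact. The parent and a mutant with both anchors disabled serve as controls.

**Question 3. What should he measure, and what can he conclude?**

He should quantify binding and puncta for every construct in the oligomerization-defective backbone, watching for partial losses. He should also measure binding before and after activating the kinase. If it does not change, a mutant's defect probably comes from altering the site itself. Evidence for direct weakening by flanking changes is limited, so he should compare unphosphorylated wild-type and mutant fragments in vitro, where lost phosphate cannot explain a difference.

If the main construct forms puncta, the ten sites are dispensable for that readout, while the other two remain an open question. If puncta and binding fall together, he needs further evidence before crediting phosphorylation.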